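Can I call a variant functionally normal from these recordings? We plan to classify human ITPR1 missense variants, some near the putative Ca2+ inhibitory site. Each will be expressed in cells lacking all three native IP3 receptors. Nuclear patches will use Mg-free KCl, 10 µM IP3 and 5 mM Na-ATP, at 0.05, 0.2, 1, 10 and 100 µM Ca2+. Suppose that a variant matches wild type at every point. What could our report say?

The usual objection is that native subunits might rescue the variant, but your host cells have none. What limits the claim is that you would be certifying normal regulation with one regulator pinned at its maximum. Proteins integrate their inputs, and two versions that differ at moderate input can converge when it is overwhelming.

In your recipe that input is free ATP. Its EC50 at this receptor is about 150 µM, and cytosol holds an estimated 10 to 100 times less free ATP than Mg-ATP. A variant that is overactive in cells could pass your test and be filed as harmless.

Saturating ATP can entirely hide a loss of high-Ca2+ inhibition in IP3R1, and dropping IP3 to 1 µM won't bring it out. High ATP may expose a second inhibitory site, though that idea is untested. The masking is known for only one site, so you can't tell in advance which variants it affects. As planned, your report could say only "indistinguishable from wild type at 5 mM ATP without Mg2+".

To say more, classify at 100 µM Na-ATP and 1 µM IP3. Peak open probability in that solution should be around a quarter, but the curve shifts to higher Ca2+, so add 30 and 300 µM points. Use a chelator and measure free Ca2+ at both ATP levels. Report 5 mM ATP as a second condition, and confirm any difference at 10 µM IP3.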